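**Mitochondrial enrichment can miss a damage signal**

In untreated parkin-null Drosophila, Ser65-phosphorylated ubiquitin (pS65-Ub) accumulates strongly and is easy to see on blots of whole-animal lysate. Yet crude mitochondrial fractions show no substantial rise over wild type, by immunoblot or mass spectrometry. Enriching first, the natural choice for a scarce mitochondrial mark, would lead you to conclude that it does not build up.

Be alert whenever you isolate mitochondria to measure a mark of damage, especially if they look abnormal under the microscope. In the mutant's flight muscle, pS65-Ub sits on disrupted, often very large mitochondria and is absent from more intact ones. One possible explanation for the missing signal is that these mitochondria fractionate abnormally and are discarded. Alternatively, they may be recovered but lose the mark during preparation.

A workable way to detect the accumulation is to lyse whole animals directly. Put 5–20 flies in 180 µL of cold RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS) with protease and phosphatase inhibitors. Beat with 1.4 mm ceramic beads for three 10-second bursts, cooling between them, and rest on ice for 10 minutes. Spin at 21,000 × g for 5 minutes, spin the supernatant again for 10 minutes, and blot 30 µg of protein. Confirm the signal's identity with a Pink1-null control. Immunostaining flight muscle also reveals the accumulation and needs no extraction.

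Before relying on fractions, split one batch each of untreated mutants and controls between direct lysis and your usual enrichment. Blot equal protein on one membrane at one exposure, and see whether the fractions preserve the mutant's excess over control.

The failure is known in young adult nulls. Lysate also detects the accumulation in null larvae and after whole-body or muscle parkin RNAi, but do not assume that fractions will. Run the same comparison there, and before trusting a negative result from fractions in other mutants or species, or for other damage marks.

Enrichment does not miss pS65-Ub in general. Fractions detect it in aged wild types, in Atg5 nulls and after paraquat treatment, even in parkin nulls. Membrane pellets from untreated parkin nulls also contain some signal, but detection does not establish complete recovery.

To measure basal pS65-Ub after loss of parkin, start with whole lysate. If you need fractions, use them only once you have seen that they preserve the difference.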